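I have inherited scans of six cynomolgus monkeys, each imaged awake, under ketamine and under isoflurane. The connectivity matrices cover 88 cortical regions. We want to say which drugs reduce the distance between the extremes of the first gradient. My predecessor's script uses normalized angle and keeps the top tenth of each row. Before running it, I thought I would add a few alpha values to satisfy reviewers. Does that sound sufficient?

Spend that effort on kernel and density, because changing alpha will probably just repeat your answer. At this resolution, the inherited script could make an active drug appear ineffective.

Fix alpha at 0.5 and register six pipelines, crossing cosine and normalized angle with 10%, 50% and 90% density. Name sparse cosine as the main test, moving everyone to denser graphs if any become disconnected. Within each pipeline, estimate each drug's standardized change from waking. No pipeline is a proven winner, so present all six and judge their consistency without favouring the smallest p-value.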